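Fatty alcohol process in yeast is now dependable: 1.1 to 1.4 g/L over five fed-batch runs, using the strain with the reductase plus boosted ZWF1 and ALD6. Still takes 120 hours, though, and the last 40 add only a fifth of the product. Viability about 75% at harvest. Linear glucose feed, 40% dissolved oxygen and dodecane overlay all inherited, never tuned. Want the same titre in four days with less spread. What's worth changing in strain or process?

I'd keep the strain and tune the feed first. You already have 80% of the product at 80 hours, so stopping at 96 should give nearly 90%, leaving only a modest gap.

Start with one well-sampled run, or retained samples, measuring glucose, ethanol, acetate, ammonium, viability and product in both pellet and overlay. Then work in this order:

- Match the feed to biomass. A linear feed can overfeed early and starve cells late. Assuming Saccharomyces, try exponential feeding at 0.10 to 0.12 per hour, then a production rate that keeps ethanol below about 1 g/L and RQ near 1.0 to 1.1. Doubling the inoculum saves a few more hours.
- Watch acetate, since boosted ALD6 could be causing the late slowdown. If it climbs past about 1 g/L, ease the feed and hold pH at 5.5 to 6.
- Improve extraction if much product remains in the pellet, where it can stress cells. Compare 10% and 20% dodecane, and check for evaporation.
- Leave oxygen until last. A 40% setpoint is probably ample, provided you actually hold it at peak density.

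For the spread, first extract replicate samples from one harvest. Emulsions and dodecane loss can create much of that variation, so use whole-broth extraction with an internal standard, recover wall deposits and compare total grams per vessel. Then standardise seed age and inoculum, and trigger feeding from the oxygen spike or off-gas signal.

If production still fades, check reductase abundance and, if relevant, plasmid retention at 48 and 96 hours. Falling expression calls for integrated copies or a promoter that stays active at low glucose, such as HXT7. Persistent acetate calls for less ALD6 or more acetyl-CoA synthetase. Otherwise, I'd delete HFD1 if it is intact, then try deregulated ACC1, before adding more NADPH supply.

Run the old and new feeds side by side from one seed, then confirm the winner in three 96-hour runs.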